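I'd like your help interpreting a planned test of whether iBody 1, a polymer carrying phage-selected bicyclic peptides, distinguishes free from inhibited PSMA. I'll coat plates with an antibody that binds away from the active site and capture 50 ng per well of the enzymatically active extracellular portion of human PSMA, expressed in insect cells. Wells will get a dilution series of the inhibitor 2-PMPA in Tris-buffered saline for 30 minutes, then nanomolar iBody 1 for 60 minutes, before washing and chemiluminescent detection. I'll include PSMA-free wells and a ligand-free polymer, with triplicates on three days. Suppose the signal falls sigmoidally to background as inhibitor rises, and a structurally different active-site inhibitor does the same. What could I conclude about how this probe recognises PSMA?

The amounts are a useful place to start. Your 50 ng of PSMA is roughly 0.5 pmol of active sites, or at most about 5 nM in a 100 µl well. 2-PMPA binds with subnanomolar affinity, so at the low end of the series the enzyme can soak up much of the inhibitor. That could push the midpoint up towards a few nanomolar, but higher concentrations will still saturate the sites, and 30 minutes is ample at those levels. Tris-buffered saline also leaves the site available in the uninhibited wells.

A multivalent probe could gradually displace inhibitor during its 60 minutes, particularly if free inhibitor is washed out first. However, that would shift the curve rightwards or leave residual signal. It couldn't create a fall to background, so your result shows that inhibition holds well enough over that hour.

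The signal could also fall if inhibitor released PSMA from the capture antibody or interfered with detection. Two structurally different compounds would both have to do this almost completely, although the antibody binds elsewhere and free compound is washed away before detection. That is unlikely, and their shared ability to occupy the active site is a much simpler explanation.

You could conclude that iBody 1 distinguishes free from inhibited PSMA, binding the unoccupied enzyme and showing little or no binding to the inhibitor-bound form under these conditions. With both controls at background, that recognition depends on PSMA and on the bicyclic peptides. The peptides could bind in or over the active-site entrance, or recognise a conformation that is lost when inhibitor binds, such as an open entrance lid. These curves fit both, so locating the epitope would take structural or mutational mapping. Report the midpoints as assay-specific IC50 values, since they also depend on the amounts of enzyme and probe.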